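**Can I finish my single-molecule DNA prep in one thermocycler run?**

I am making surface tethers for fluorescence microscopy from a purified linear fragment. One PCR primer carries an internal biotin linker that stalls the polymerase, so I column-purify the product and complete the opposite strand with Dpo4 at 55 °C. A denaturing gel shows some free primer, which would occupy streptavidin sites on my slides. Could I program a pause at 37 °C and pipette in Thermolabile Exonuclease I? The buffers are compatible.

**Best answer**

Take the tubes out when the 55 °C step ends and run another column before adding the exonuclease.

Your program would cool a mixture of free primers, dNTPs and active Dpo4. At 37 °C, primers can stick to each other through short matches that would not hold at 55 °C, and Dpo4 can extend them into primer dimers. You cannot assume the nuclease will reach them first. Once they are double-stranded, Exonuclease I leaves them alone, and they may follow your tether through the final column. Any that contain biotin would still compete for your slide.

Do it in this order:

1. Column-purify the fill-in reaction immediately. Some primer may come through, but without polymerase and dNTPs it cannot be extended.
2. Bring the eluate to 1X ThermoPol buffer, which supplies magnesium, and save a little for gels.
3. Add 0.5 µl of Thermolabile Exonuclease I for every 100 µl of cooled sample, and give it 4 minutes at 37 °C.
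4. Park the tubes on ice until the cycler reaches 80 °C, then return them for 1 minute.
5. Run a last column, wash twice, and elute in 10 mM Tris-HCl, pH 8.0.
6. Compare the saved and finished samples on native and denaturing gels. You want full-length tether with no primer or new short bands.

Programming a brief hot step will not replace the first column, because Dpo4 is thermostable. Your single-run idea is reasonable only for batches in which PCR has left no primer detectable by denaturing PAGE with a sensitive stain such as SYBR Gold.

The evidence here is qualitative and comes from one laboratory, so do run those gels. If a new band appears between primer and tether, gel-purify or remake the batch, since extra nuclease probably will not clear it.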